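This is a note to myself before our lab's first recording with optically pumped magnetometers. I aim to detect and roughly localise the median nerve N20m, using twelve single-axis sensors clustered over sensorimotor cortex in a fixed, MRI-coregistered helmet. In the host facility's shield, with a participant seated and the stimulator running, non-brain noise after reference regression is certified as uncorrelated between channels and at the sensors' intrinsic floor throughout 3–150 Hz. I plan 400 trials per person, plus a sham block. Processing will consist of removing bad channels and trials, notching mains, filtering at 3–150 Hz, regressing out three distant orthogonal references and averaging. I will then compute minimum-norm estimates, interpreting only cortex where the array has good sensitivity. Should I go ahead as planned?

Start with whether 400 trials is enough, since such counts come from cryogenic systems with quieter sensors. Taking a typical optically pumped magnetometer floor of 15 to 20 fT per root hertz, your band gives about 200 fT of noise per trial, falling to roughly 10 fT after averaging. From general knowledge of this response, the N20m at the scalp should reach several hundred femtotesla. Losing a quarter of the trials would barely dent that margin.

The calculation does assume that interference averages away. Conventional systems rely on gradiometers or large arrays to suppress shared fields, and twelve single-axis sensors offer little scope for spatial cleaning. But your residual noise is certified as uncorrelated and at the intrinsic floor, after reference regression, with a participant present and the stimulator running. That answers the concern about environmental and stimulator interference under the conditions that matter. It also suits the simple noise model of a minimum-norm estimate, and you have a sham block for comparison.

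Could processing remove the response itself? References near the head might pick up brain signal and subtract it, but yours are distant. The passband retains most of the N20m, and a narrow mains notch removes little of such a brief transient. The limited bandwidth of typical sensors may round and delay the peak slightly, which would matter for precise latency measurement but hardly affects detection or rough location.

The remaining question is whether an inverse method usually applied to whole-head data can work with a small patch. The generator is a focal, shallow, largely tangential source in the posterior wall of the central sulcus. Its opposing field extremes lie only a few centimetres apart at the scalp, within reach of your cluster. The fixed, coregistered helmet supplies the geometry, and you already exclude poorly sampled cortex from interpretation. The estimate will be blurred and biased toward the surface, which your aim tolerates.

I am very confident about detection and reasonably confident about rough localisation. Go ahead as planned.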